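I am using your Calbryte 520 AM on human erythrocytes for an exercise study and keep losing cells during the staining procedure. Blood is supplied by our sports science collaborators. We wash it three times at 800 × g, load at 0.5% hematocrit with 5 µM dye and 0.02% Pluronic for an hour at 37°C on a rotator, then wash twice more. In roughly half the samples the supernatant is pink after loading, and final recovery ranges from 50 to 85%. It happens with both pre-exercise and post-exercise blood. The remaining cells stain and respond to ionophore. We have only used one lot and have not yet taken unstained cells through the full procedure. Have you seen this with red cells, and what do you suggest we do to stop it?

Pink supernatant indicates hemolysis, a recognized problem when dilute red cells are tumbled warm, especially in protein-free buffer. Handling is my first suspect, though your results don't yet exclude the dye.

1. Reduce mechanical stress. Load without rotation, inverting gently once or twice, in isotonic buffer with 5 to 10 mM glucose and 0.1% BSA. Include BSA in the washes, spin at 300 to 500 × g for five minutes, and leave some liquid over the tiny pellet. Recheck brightness, as BSA can reduce loading.
2. Check the blood's history. Delay, heat or contact with frozen packs could explain why only half the samples lyse. Compare your collaborators' draw times and storage with your recoveries, and look for pink plasma on arrival.
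3. Reduce reagent exposure. Try 2 to 2.5 µM dye for 30 to 45 minutes with 0.01% Pluronic or none, keeping total DMSO at or below 0.2%.

To separate these in an afternoon, split fresh and routinely supplied blood into buffer, DMSO/Pluronic and full stain, each rotated or stationary. Read supernatant hemoglobin at 415 nm against a water-lysed aliquot. If only dye tubes lyse, send us the results and lot number so we can investigate.

Settle the protocol before running more study samples, since losing fragile cells could bias your exercise comparison.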